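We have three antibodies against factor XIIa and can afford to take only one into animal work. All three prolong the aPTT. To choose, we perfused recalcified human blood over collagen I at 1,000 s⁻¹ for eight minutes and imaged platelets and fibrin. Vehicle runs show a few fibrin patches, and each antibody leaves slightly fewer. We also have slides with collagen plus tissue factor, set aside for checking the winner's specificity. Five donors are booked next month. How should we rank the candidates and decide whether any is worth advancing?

Base the ranking on collagen plus tissue factor (TF). Your collagen runs leave so little fibrin to remove that even an excellent antibody will look weak. TF might seem to bypass factor XIIa, but in short arterial perfusions, fibrin on immobilised TF can remain partly dependent on it. Your planned specificity check could therefore reject the best candidate for working.

1. Coat paired 2 µL spots of fibrillar collagen I at 50 µg/mL. After an hour, rinse, overlay the downstream spot with about 500 pM TF, and block.
2. Titrate TF with vehicle and the reference XIIa blocker, corn trypsin inhibitor (CTI), until vehicle fibrin accumulates mainly between four and eight minutes.
3. For every donor, run vehicle, each antibody at matched concentrations, CTI (40 µg/mL at collection), inactivated factor VIIa (1 µM), and both reference blockers together.
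4. Just before the chamber, mix ten parts blood with one part buffer containing 63 mM CaCl₂ and 32 mM MgCl₂. Keep your shear and duration.
5. Image platelets and fibrin every two minutes, thresholding fibrin above platelet-bound fibrinogen. Record time to first fibrin.
6. Confirm that TF accelerates fibrin, inactivated VIIa suppresses it, and the combined blockers outperform either alone.
7. For each donor, antibody and surface, calculate Δ = vehicle coverage − inhibited coverage. Compare surfaces using Δ(with TF) − Δ(without TF). Report baselines, and avoid percentages where vehicle is near background.

Favour the antibody whose Δ with TF is consistently largest, using CTI as the benchmark. Test its specificity separately against purified proteases.

The evidence for this pattern is thin and laboratories disagree, so establish it with CTI in your chamber first. If CTI does nothing, adjust TF before dropping any candidate. Do not assume the ranking carries over to venous shear or denser TF.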